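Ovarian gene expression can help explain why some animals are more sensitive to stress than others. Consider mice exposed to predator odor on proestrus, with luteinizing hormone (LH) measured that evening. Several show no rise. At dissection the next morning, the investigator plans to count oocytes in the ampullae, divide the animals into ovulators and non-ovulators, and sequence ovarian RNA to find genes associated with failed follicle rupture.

Before assigning any mouse to the non-ovulating group, open both oviducts from end to end with fine needles, noting how many oocytes are present and where. Some stressed mice with flat evening LH and empty ampullae carry oocytes further down, apparently because they ovulated early. Grouping by the ampulla alone would put ovaries that have already ruptured their follicles among the supposed failures, distorting the expression comparison. Keep these animals as a separate group. Only two completely searched, empty oviducts justify the label "no ovulation detected by collection."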